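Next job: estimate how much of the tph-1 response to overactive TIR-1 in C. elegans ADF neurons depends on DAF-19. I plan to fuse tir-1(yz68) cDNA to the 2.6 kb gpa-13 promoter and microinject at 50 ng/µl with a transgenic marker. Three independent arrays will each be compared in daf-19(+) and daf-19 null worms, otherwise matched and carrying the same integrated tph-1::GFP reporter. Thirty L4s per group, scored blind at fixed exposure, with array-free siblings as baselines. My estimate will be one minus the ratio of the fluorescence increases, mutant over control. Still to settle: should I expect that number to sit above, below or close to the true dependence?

Let's start with what our ratio needs: the array must deliver similar amounts of TIR-1 to ADF in both genotypes. Crossing each array into both backgrounds holds its composition roughly constant, so we turn to the promoter. If gpa-13 needed DAF-19, our mutants would make no TIR-1(yz68), and we'd calculate complete dependence whatever the truth.

How likely is that? DAF-19 mainly drives the shared machinery for building cilia, through X-box motifs. Sensory neurons still form without it, and their particular signalling genes are generally controlled by cell-identity factors. Since gpa-13 encodes a G protein subunit found in a few sensory neurons, it fits that second class better. We'd also need a sizeable loss. With a linear response and a true dependence of 0.8, halving expression moves our estimate only to 0.9, and a multicopy array of an activated allele probably has drive to spare. Silencing is therefore possible but unlikely, and a gpa-13::mCherry reporter would show it directly.

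Next we consider the baseline, because losing DAF-19 and cilia can change tph-1 expression by itself. Our array-free siblings remove any additive shift. If the mutation scales basal and induced expression together, our number includes that scaling, which is legitimate for the absolute response we've defined. Reporting fold changes alongside it will show whether the dependence is specific to induction.

Finally, daf-19 nulls tend to form dauers, which could leave us comparing different developmental histories. We're scoring matched L4s, though, so this is handled provided any suppressor, such as daf-12, is in both strains and we avoid recovered dauers.

We should expect the number to sit close to the true dependence, with no strong reason to predict a bias either way. We'll calculate it separately for each array, keep ADF below camera saturation, and read values near one as meaning that most of the response requires DAF-19.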